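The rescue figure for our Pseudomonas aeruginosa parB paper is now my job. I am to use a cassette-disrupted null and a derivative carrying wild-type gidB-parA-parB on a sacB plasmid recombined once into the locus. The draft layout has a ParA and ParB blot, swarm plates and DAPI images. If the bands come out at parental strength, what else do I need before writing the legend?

Above all, I should take the integrant through its second crossover. I will counterselect on sucrose and keep clones in which PCR and sequencing show the wild-type locus, free of plasmid and cassette. Such revertants regain normal motility and segregation. The integrant can remain defective in both even with convincing bands. That is known from just one unquantified observation, and its cause is unsettled, so I will measure what mine does.

The figure therefore needs parent, null, integrant and revertant, grown in one medium and sampled at one growth phase. Swimming, swarming and segregation each get their own measurement. DAPI pictures alone won't do, because only about 2% of null cells lack a nucleoid in rich exponential cultures. I will count at least 1,000 null cells and about 5,000 from each other strain.

The legend will call the integrant complemented only for traits that it restores against an empty-vector control. If it falls short and the revertant is normal, I will report both and attribute the defects to the disrupted locus.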